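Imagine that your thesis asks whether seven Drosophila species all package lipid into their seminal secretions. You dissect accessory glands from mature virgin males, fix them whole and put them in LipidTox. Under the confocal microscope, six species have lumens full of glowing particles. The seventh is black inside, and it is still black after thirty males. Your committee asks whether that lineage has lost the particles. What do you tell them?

You tell them that you don't know yet. Think about the route the dye takes. It starts in the bath and must pass through the gland wall, and walls need not behave alike across species. Thirty males may simply be thirty copies of one barrier. Your six bright species vouch only for the reagents and the microscope.

So take a needle, puncture some fixed glands and stain again. Do the same to a bright species, to be sure that the particles survive. Check in transmitted light that you haven't emptied the gland, and look right beside the wound. If particles light up, the trait is present.

Suppose they don't. Now you need two more negatives. The exposed secretion must also fail to stain with a chemically different dye, such as LysoTracker Deep Red, and differential interference contrast must show nothing like the particles. Only then do you score absence. If the methods disagree, you keep "unknown."

We have little evidence on how common this barrier is, which is why you test each dark species yourself.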